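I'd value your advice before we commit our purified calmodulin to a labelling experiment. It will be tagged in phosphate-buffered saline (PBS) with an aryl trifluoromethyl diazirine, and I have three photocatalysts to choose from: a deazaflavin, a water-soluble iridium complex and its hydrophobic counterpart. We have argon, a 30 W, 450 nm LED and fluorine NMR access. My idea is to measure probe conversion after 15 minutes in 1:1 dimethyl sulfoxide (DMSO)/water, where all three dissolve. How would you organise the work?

I would move the deciding comparison into PBS. One deazaflavin takes about 5 minutes to consume this type of diazirine in PBS, but is still slightly short after 15 in your proposed mixture. The hydrophobic iridium catalyst used for this chemistry has no such handicap and does best in that mixture. I can't assume that every deazaflavin responds alike, but if yours does, your design would steer you away from it unfairly.

1. Record exactly which deazaflavin you have. Some close relatives of the effective one convert less than half of the probe.
2. Make DMSO stocks of the diazirine at 10 mM and each catalyst at 1 mM.
3. For the deazaflavin and the water-soluble iridium complex, prepare five vials apiece. Each gets 1 mL of PBS at pH 7.4, 10 µL of probe and 10 µL of catalyst. This leaves 2% DMSO, at which the deazaflavin I described still gives complete conversion.
4. Seal every vial and sparge with argon for 10 minutes.
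5. Keep one vial per catalyst dark. Illuminate the others for 1, 2, 5 and 15 minutes in the same lamp position.
6. Add equal amounts of a fluorinated internal standard and record ¹⁹F spectra. Divide each probe-to-standard ratio by that of the dark vial to obtain the fraction remaining.
7. Compare the catalysts at times when probe remains. If both have finished at 1 minute, shorten the exposure.
8. Run the hydrophobic complex separately in 1:1 DMSO/water if you are curious, but leave it out of the buffer ranking.
9. Try both aqueous candidates on a little calmodulin. On albumin, the water-soluble iridium catalyst labels more strongly than that deazaflavin even though both fully convert the probe, so NMR alone cannot settle your choice.

Commit the rest of your protein to whichever labels it better in PBS.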